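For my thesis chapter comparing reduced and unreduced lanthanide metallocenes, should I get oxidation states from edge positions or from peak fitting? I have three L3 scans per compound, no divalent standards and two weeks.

Use edge positions, reported as the shift of each reduced compound from its own trivalent precursor. Without divalent standards, peak fitting adds assumptions without making the assignment more secure.

Calibrate each scan against its reference foil, overlay the three to check for beam damage, and merge those that agree. Normalize everything identically in Athena or Larch, then tabulate the first inflection point and white-line maximum. Estimate uncertainty from scan scatter and calibration drift, typically 0.1 to 0.2 eV. If you recorded no foil, compare small shifts only within one session.

A drop of about 7 to 8 eV indicates an added 4f electron, as expected for divalent Sm, Eu, Tm and Yb. When the electron enters a largely 5d orbital, as with Gd or Tb, the shift is often 1 eV or less. Nd and Dy can go either way, depending on the ligands. A small shift therefore needn't mean failed reduction, but does need support from structures, UV-visible spectra, EPR or magnetism.

For tris-cyclopentadienyl Gd, Tb, Dy, Ho, Er or Lu, also compare identically smoothed second derivatives. A faint trivalent shoulder gives an extra minimum 2 to 3 eV below the white-line maximum, and its loss qualitatively supports reduction. This may not hold for every ligand, so first confirm the minimum in all three precursor scans.

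Peak fitting is worthwhile when one spectrum shows both divalent and trivalent white lines. Use one pseudo-Voigt and one arctangent step per component, with widths and separation constrained, and call the fractions approximate. Linear combination fitting would be better only if you obtained pure end members.

I'd allow three days for processing, two for any fits and the rest for writing. Overlay each pair with its derivatives underneath, so your examiners can see the shifts themselves.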